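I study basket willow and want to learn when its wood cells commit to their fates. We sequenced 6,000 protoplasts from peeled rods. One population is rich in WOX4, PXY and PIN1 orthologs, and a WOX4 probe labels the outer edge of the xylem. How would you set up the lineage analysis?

Identify ray, vessel and fiber clusters against microdissected willow cells before setting any direction. Sequence each dissected type, then label clusters where whole-transcriptome correlation and shared upregulated genes give the same answer. Look for origins among those left over. Peeling takes away most initials, so your WOX4-rich population may be ray parenchyma at the end of its lineage. Rays reach the xylem's outer edge and could explain your staining too. This reasoning comes from poplar, and findings vary among labs, so use the references to check whether it holds in willow.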